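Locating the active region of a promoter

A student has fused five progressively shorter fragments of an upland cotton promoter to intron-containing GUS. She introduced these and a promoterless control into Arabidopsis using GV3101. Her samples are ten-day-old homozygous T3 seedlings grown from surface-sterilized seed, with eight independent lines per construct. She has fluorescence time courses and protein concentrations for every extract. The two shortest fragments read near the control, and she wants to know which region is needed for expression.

Low readings can reflect the Agrobacterium strain when activity is measured in freshly inoculated tissue. In transient assays of cotton cotyledons, GV3101 gives roughly a tenth of the signal available with LBA4404, so weak fragments may appear silent. Infection also induces wound-responsive transcription, which can distort a deletion series.

These seedlings, however, inherited their constructs. The bacteria did their work generations ago, and every cell carries the reporter regardless of how efficient the original delivery was. There is no inoculation response either. Changing strain would gain nothing, and the ordinary analysis is appropriate.

1. Convert fluorescence to the amount of the product 4-MU, using a standard curve prepared in the same stop solution.
2. Plot product against time for each extract and take the slope over the linear range, correcting for dilution and the fraction of the reaction sampled.
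3. Divide by the protein in the reaction to obtain 4-MU per minute per milligram.
4. Average the technical replicates and sibling samples to give one value per line. The independent line is the unit of replication, because insertion position and copy number affect expression.
5. Calculate net activity by subtracting the mean of the promoterless lines from each line's value.
6. Plot all the lines, including the controls, and compare successive deletions with a test that allows for unequal variances and multiple comparisons.
7. Identify the interval whose removal lowers activity consistently across lines.

If the three longer fragments are active and the two shortest are indistinguishable from the control, the interval between the third and fourth endpoints contains sequence needed for detectable expression in this series. The student can report that conclusion for Arabidopsis seedlings under her growth conditions and proceed to finer deletions within the interval.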